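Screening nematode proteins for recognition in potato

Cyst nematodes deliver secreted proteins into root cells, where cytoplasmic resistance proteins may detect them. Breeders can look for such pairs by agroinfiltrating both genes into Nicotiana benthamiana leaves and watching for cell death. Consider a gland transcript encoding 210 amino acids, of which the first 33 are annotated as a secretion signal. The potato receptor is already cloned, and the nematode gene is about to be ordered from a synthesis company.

Order all 210 codons plus the stop. A gene beginning at residue 34 could give a false negative, because such a long predicted signal may include residues needed for stability or recognition. Yet an intact signal prevents recognition of some other proteins.

Use PCR to derive versions beginning at residues 21, 26, 31 and 34, each with an added start codon. Assay these beside the complete protein in the same vector, with and without the receptor. The supporting evidence is sparse and fungal, so let this comparison show which forms work for your nematode protein.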